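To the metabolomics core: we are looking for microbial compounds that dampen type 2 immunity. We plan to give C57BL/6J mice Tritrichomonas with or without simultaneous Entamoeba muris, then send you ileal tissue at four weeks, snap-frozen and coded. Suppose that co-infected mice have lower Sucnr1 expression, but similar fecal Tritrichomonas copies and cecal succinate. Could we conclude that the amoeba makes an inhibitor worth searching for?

Thank you for writing before collecting the tissue. The argument depends on two groups receiving an equal stimulus, with equality judged from an outflow and a by-product. Neither has to follow the size of the population that produces it. When such indirect measures miss a decline, an ordinary response to a smaller stimulus looks like inhibition.

Your co-infected mice may just have fewer Tritrichomonas. We could then spend months looking for an inhibitor that was never needed to explain the result.

In this system, cecal burden can fall by four weeks with no clear fall in fecal copies, perhaps because protists in the mucus are poorly represented in feces. Ileal tuft transcripts follow the cecal burden. Succinate offers little reassurance, since it can stay high in the cecum when the response is weaker, and clarifying the sample doesn't solve that.

Please collect about 150 mg of cecal contents per mouse for ribosomal DNA qPCR, including uninfected and singly infected controls. Ileal contents amplify too inconsistently to serve. Fit Sucnr1 against cecal copies, group and sex. A shared line would support a burden explanation, though only by association. Lower expression in co-infected mice at comparable cecal burdens would give us a reason to start the search.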